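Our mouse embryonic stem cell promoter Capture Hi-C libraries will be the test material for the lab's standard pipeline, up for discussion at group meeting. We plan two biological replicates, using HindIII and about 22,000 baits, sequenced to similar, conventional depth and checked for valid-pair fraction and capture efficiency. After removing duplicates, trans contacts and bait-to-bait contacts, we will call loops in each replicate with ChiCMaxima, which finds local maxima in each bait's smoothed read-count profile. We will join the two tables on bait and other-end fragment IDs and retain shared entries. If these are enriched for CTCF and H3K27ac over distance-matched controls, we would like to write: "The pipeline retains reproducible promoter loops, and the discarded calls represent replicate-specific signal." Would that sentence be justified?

Let's start with what could put a call in both tables. Proximity could, but your distance-matched controls address that, and duplicates and poor libraries are covered too. CTCF and H3K27ac enrichment would therefore be reasonable evidence that the shared set contains real loops. It says nothing about the discarded calls, though, which might be just as enriched.

So imagine a loop that is identical in both cultures. Would it survive the join? HindIII fragments average about 4 kb, and at conventional depth each distal fragment gets rather few reads. Smoothing turns those counts into a hill several fragments wide, and ChiCMaxima reports its summit. Near the top, neighboring fragments have almost equal heights, so a handful of reads can decide which wins. One replicate picks fragment 100, the other picks 102, and your join discards both, although they found the same loop.

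Would similar depth protect you? It makes the sampling noise comparable, but the noise is still independent. Even two random halves of one library should disagree on many summits, and weaker peaks will sometimes miss the threshold altogether. Meanwhile, strong, sharp peaks will tend to match exactly and supply your enrichment. You could get precisely the result you hope for with no biological difference between replicates. Findings on such mismatches vary between labs, and I can't say how many loops you would lose, but I would expect a substantial share, and a standard pipeline would repeat that loss in every project.

The sentence would not be justified, then. Replace the exact join with matching on the same bait within a distance tolerance, perhaps around 20 kb, set from where the offsets between replicates' nearest summits fall to chance levels. If the enrichment holds, write: "The pipeline retains promoter loops called at nearby positions in both replicates and enriched for CTCF and H3K27ac; the remaining calls are unconfirmed."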